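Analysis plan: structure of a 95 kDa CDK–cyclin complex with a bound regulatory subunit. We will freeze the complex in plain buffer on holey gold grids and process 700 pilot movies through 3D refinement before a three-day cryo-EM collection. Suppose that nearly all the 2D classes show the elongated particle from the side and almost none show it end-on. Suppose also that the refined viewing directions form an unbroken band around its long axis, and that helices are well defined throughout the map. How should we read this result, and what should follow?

Small CDK–cyclin complexes can adopt so few orientations on conventional grids that the reconstruction is smeared. This happens when the available views leave a region of Fourier space unmeasured, and pure protein and sharp 2D classes do not rule it out.

The deciding feature here is the unbroken band. Each particle image supplies a central plane of the 3D Fourier transform, perpendicular to its viewing direction. Every side view supplies a plane containing the long axis, and as the view travels around that axis, the planes sweep through the whole volume. A full ring of side views therefore gives complete coverage, even with no end-on views at all.

We will proceed in the usual way.

1. We will save the pilot's angular distribution and calculate directional Fourier shell correlation from its half-maps, as the routine record of coverage.
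2. We will keep the pilot grid and select squares with ice similar to that already imaged. The buffer will stay the same, and the stage will remain untilted.
3. We will collect for the planned three days, with live motion correction, contrast transfer function estimation, particle picking and 2D classification.
4. We will discard contaminants and damaged particles while retaining good classes from all around the band. We will not remove sound side views just to make the distribution look even.
5. We will classify in 3D, refine independent half-sets, and report global, local and directional resolution alongside the angular plot.
6. We will build the model to the detail that the density supports.

Additives, detergents, support films and tilting are worth trying when a screen reveals inadequate coverage. Here they would cost time without filling any gap. We will read the pilot as uneven but sufficient sampling and go ahead with the full collection on the plain-buffer grid.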